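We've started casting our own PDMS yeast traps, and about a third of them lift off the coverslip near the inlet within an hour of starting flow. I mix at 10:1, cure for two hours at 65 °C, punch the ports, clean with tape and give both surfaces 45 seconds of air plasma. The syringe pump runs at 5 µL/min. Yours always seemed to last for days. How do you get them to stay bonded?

Lifting at the inlet, where pressure is highest, usually means a marginal bond. Your mix and cure are fine, so I'd work through these:

1. Clean the coverslips with isopropanol and water, then dry them thoroughly. Use tape only on the PDMS.
2. Join the surfaces within a minute of plasma treatment, then bake at 80 °C for 30 to 60 minutes.
3. Test 15, 30 and 45 seconds of plasma on scraps, since overtreatment weakens bonding. Well-bonded PDMS tears when peeled.
4. Leave 3 mm or more around each port, and tape the tubing down so it can't lever the chip.

If scraps bond well but chips still lift, suspect clogging, because a syringe pump keeps building pressure. Filter the medium, load fewer cells and try 1 to 2 µL/min.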